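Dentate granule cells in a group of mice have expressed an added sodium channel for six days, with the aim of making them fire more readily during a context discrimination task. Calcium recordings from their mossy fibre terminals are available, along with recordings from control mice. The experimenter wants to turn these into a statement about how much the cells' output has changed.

Equating matching fluorescence with matching output could mistake near silence for normal firing. Roughly, terminal signal = spikes × calcium per spike + spike-independent influx. Days of expression may enlarge either calcium term, concealing lost spikes. Such concealment occurs in fly Kenyon cell axons and dendrites; granule cells need checking.

One equation cannot fix three unknowns, so measure spikes directly. Patch somata on the task day, inject graded one-second currents from −60 mV, and compare narrow-spike counts with controls. Fewer at equal current means suppression. Failing that, average ΔF/F over all somata, including unresponsive ones.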